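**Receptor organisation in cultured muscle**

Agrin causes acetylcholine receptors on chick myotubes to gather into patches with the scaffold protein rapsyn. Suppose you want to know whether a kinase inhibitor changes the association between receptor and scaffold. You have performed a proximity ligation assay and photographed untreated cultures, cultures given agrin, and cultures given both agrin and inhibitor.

When proteins crowd together, their signals may grow in size while staying constant in number, so counting alone can overlook a response. Using a common threshold, record each myotube's signal count, integrated intensity and mean signal area (positive area divided by count), leaving large signals unsplit. Identify which measure most consistently distinguishes agrin-treated from untreated cultures, and commit to it before assessing the inhibitor. This check is necessary because findings with the clustering pair STIM1 and Orai1 vary between laboratories for unknown reasons, and muscle may behave differently again.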